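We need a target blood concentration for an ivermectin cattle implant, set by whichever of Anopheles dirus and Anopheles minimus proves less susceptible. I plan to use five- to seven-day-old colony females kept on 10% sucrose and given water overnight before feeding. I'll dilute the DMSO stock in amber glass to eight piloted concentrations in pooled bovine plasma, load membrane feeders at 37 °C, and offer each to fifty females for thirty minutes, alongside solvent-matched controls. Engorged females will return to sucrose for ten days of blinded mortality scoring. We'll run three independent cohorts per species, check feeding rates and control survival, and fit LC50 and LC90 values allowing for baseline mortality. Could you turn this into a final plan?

Most of your design can stand. Solvent-matched controls cover DMSO toxicity, selecting engorged females keeps refusal to feed from looking like tolerance, and piloted doses with three cohorts should support the curves. Amber glass limits light damage and losses to plastic, while ten days allows for delayed deaths.

My concern is feeding plasma to set a target for living cattle. Mortality depends on how much drug a female swallows and absorbs as well as on her sensitivity. Anopheles concentrate red cells while expelling fluid during feeding, and a meal without cells may be retained and digested quite differently. It also lacks most of the protein and heme of blood, which may alter survival under ivermectin. A species could thus appear less susceptible simply because it retains less plasma or handles it differently. Good feeding rates and healthy controls would not distinguish that from true tolerance, and all three cohorts would repeat the bias. I cannot predict its size or direction, but it could shift both the target and which species sets it.

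Whole blood addresses this at little cost, though it makes the units matter. Ivermectin sits mainly in the plasma fraction, so a nominal whole-blood concentration will be lower than the corresponding plasma value usually used to track an implant.

For the final plan, replace plasma with fresh, pooled, defibrinated blood from cattle with no recent antiparasitic treatment, recentering the eight doses if the first cohort fails to bracket the response. Measure ivermectin in the cell-free fraction of each preparation so that the results translate to implant sampling. Keep your mosquito preparation, fifty females per dose, thirty-minute feeds at 37 °C, solvent controls and blinded ten-day scoring across three cohorts per species. Fit the curves allowing for baseline mortality, and base the target on the higher of the two LC90 values, reported with its confidence interval.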